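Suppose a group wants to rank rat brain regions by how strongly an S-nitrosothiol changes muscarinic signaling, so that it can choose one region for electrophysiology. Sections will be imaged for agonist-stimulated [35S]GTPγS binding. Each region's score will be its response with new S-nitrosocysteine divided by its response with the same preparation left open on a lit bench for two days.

A hasty ranking would mistake tiny denominators for high sensitivity.

Why are they tiny? Donor aged this way almost abolishes receptor-stimulated binding, perhaps through breakdown products or perhaps through changes in the synthesis mixture.

How would you expose the problem? Measure basal and stimulated binding on adjacent sections given buffer, fresh donor, aged donor or equally aged thiol-free vehicle. Inhibition disqualifies the aged donor as a reference.

How should the region be chosen? Rank fresh-donor responses against buffer, and pick a region whose enhancement reverses with dithiothreitol and recurs with other fresh S-nitrosothiols.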